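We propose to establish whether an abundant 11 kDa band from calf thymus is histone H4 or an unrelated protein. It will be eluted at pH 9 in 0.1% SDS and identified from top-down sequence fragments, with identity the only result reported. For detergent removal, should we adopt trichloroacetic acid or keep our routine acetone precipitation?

I checked this paragraph for a cleanup that might chemically change its sample, since newly made forms can be mistaken for native ones. Acetone in basic eluate qualifies. It can give histones +98 Da satellites, probably through reactive condensation products, and can leave H1 undetectable. A proteoform survey would call for trichloroacetic acid.

To mislead, however, those changes must bear on the question, and you ask only which protein this is. An H4 molecule carrying an adduct still has H4's sequence, and no adduct can give that sequence to an unrelated protein. H1 recovery is irrelevant to that choice, while H4 comes through acetone well.

Keep your routine. Precipitate with cold acetone, spin, dry and redissolve the pellet, and then match the fragments against the bovine sequences as proposed.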